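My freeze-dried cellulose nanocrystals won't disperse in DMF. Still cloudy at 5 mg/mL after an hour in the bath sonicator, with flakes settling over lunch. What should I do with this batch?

The batch is probably fine. I'd redisperse it in water, then exchange into DMF. Freeze-drying leaves hydrogen-bonded aggregates that a bath sonicator rarely breaks up in DMF.

Test about 50 mg first. Stir it into deionized water at 5 to 10 mg/mL for a few hours, then probe sonicate on ice for 5 to 10 minutes, pulsed at around 30% amplitude. A faint bluish haze with nothing settling overnight means success. If flakes persist and the suspension is acidic, bring it to pH 7 with dilute NaOH and sonicate again, since acid-form sulfated crystals redisperse poorly after drying.

Next, slowly stir in enough DMF for your final concentration and remove the water on a rotary evaporator at 40 to 50 °C, never going to dryness. Top up with DMF, sonicate briefly and spin out any remaining lumps at about 1,000 g for five minutes. Dry and weigh an aliquot to get the true concentration.

If your next step tolerates moisture, try rescuing the existing suspension by adding 1 to 2% water and probe sonicating in a fume hood. For isocyanate or other water-sensitive chemistry, use the exchange and check residual water by Karl Fischer titration.

If it won't disperse even in neutral water, it's probably irreversibly aggregated or too weakly charged, so switch to never-dried sulfated crystals.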